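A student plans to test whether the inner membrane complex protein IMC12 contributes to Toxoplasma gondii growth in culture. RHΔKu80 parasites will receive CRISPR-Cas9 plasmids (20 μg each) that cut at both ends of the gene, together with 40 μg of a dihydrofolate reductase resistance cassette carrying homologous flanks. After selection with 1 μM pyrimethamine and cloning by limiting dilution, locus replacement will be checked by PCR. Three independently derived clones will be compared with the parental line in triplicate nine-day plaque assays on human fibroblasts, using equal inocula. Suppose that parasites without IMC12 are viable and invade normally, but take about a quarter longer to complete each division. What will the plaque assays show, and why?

A plaque forms when one parasite invades a fibroblast and its descendants repeatedly multiply, exit and infect neighbouring cells. Plaque number therefore reflects how many parasites establish an infection, while plaque size reflects how quickly that cycle repeats.

The knockouts are viable and invade normally, but complete only 80% as many divisions in a given time. Assuming roughly seven hours per parental division, nine days allows about 31 divisions, against about 25 for the mutants. Plaques expand mainly at their edges, so a rough estimate is 80% of the parental diameter, or about two thirds of the area.

Could slower growth leave plaques too small to count, mimicking an invasion defect? That would require a much more severe delay, since nine days still allows several rounds of host cell lysis and readily visible clearings.

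All three knockout clones should thus give about as many plaques as the parental line, but distinctly smaller ones. Measuring plaque area will show that IMC12 contributes to growth in culture without being essential.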